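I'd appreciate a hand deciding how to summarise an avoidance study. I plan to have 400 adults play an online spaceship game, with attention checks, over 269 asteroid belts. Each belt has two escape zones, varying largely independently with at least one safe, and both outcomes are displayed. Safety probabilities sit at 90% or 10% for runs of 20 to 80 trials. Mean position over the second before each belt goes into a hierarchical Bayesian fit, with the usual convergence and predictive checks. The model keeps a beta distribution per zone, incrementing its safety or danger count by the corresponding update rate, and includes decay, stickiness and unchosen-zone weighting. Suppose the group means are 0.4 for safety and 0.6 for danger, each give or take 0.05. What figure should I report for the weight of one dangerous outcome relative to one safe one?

I first want to check what the two rates mean. A safe outcome adds 0.4 to one count and a dangerous outcome adds 0.6 to the other, so they are in the same units. Shared decay and unchosen-zone weighting scale both alike and cancel in the ratio.

Could the rates trade off in fitting because one zone is always safe? That constraint creates some anticorrelation. If the zones were near mirror images, danger in one would almost always coincide with safety in the other, and avoidance would be hard to separate from attraction. Here, though, they vary largely independently, so one often changes while the other stays put. Both outcomes are visible, position is continuous, and each person sees roughly five runs per zone. With 400 people, I wouldn't expect the remaining trade-off to undermine the group means, and a severe one should show up as broad, strongly correlated posteriors.

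I also wonder whether evidence weight could be confused with the change in belief on a given trial. That change depends on the counts already accumulated, so danger after a long safe run moves the estimate much more than another safe outcome does. This happens even with equal rates, and the model already accounts for it, so it only affects how I word the result.

That leaves 0.6 divided by 0.4, and I would report that one dangerous outcome carries about 1.5 times the weight of one safe outcome in the model's evidence counts. If the 0.05 values are independent posterior standard deviations, the ratio's uncertainty is roughly 0.23, giving a rough 95% interval of 1.1 to 2.0. For the final interval, I'd calculate the ratio in each joint posterior draw, which includes any correlation between the rates, and label it as the ratio of group means.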